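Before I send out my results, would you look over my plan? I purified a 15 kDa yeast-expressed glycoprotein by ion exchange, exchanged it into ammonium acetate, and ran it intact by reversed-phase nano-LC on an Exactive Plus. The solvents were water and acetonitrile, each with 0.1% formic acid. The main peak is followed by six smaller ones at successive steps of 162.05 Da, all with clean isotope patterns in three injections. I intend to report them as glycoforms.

Your mobile phase uses formic acid, and no TFA appears in the preparation. When TFA is present, it can cling to proteins and produce false glycoforms at 113.993 Da intervals, which calls for gentle activation in the collision cell. You have no such source, and your spacing matches hexose.

Go ahead with your existing data. Deconvolute each run, subtract the polypeptide mass and match the remainders to glycan compositions. Report the seven glycoforms with their mean relative intensities and variability, noting that compositions based on intact mass are proposed.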